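Would measuring a hundred more specimens rescue a reading that includes the wrong thing? Before answering your scheduling query, let me offer two cases.

In a jumping insect's thick skeletal spring, both the elastic protein resilin and ordinary cuticle shine blue under the microscope. Count all the blue as resilin and you will tend to overestimate it, however many insects you dissect.

Bacteria grown in brown wood extract can make it paler, probably by breaking down its components. Lost colour cancels gained cloudiness, so growth reads low in replicate after replicate, and sterile blanks miss it. Each time, the sample's own optics are entangled with the measurement.

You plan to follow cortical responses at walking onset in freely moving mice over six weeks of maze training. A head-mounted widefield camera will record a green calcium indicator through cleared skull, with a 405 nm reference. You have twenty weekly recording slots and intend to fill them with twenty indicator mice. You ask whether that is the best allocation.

You too would be repeating a measurement through coloured, changeable material, and repetition preserves its bias. Blood is your wood extract, though here less pigment raises the reading. As with the cuticle, the excess would be counted as target, and changes in walking speed over training might then look like neural plasticity.

In conventional widefield imaging through cleared skull, locomotion onset can give a fast rise and slow decline with calcium-insensitive GFP alone, and 405 nm correction may leave it in place. I suspect the same of your camera.

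You cannot spin out your pigment as a microbiologist can, so reserve slots for GFP-only mice with matched expression and surgery. Train and record them alongside the others every week, process them identically, and compare at similar speeds. Count only responses clearly beyond theirs. Keep those slots even if you adopt glass windows, which largely remove the fast artifact but spare the slow one.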